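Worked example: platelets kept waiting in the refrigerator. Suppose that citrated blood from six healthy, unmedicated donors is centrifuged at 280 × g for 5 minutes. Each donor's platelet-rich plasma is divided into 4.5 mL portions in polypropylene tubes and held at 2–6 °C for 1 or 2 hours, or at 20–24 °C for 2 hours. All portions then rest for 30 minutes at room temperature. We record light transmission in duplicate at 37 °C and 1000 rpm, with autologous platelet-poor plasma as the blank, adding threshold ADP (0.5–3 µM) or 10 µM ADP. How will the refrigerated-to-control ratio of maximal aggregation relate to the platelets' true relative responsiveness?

I'll follow the platelets from the spin, which leaves some large ones with the red cells. That happens before splitting, so every portion shares the loss.

In the refrigerator, platelets round up and become primed. Could the most reactive ones clump and drop out, leaving me to test the sluggish remainder? That would require substantial loss, but cold clumping depends strongly on agitation and time. After one or two hours standing in polypropylene, followed by rewarming, I expect little. Platelet counts and a stirred trace without ADP would reveal an exception.

In the cuvette, residual rounding alters light scattering, but each portion sets its own baseline against the same plasma blank, and the effect is small beside that of aggregation. The final conversion to transmission matters more: once most platelets are in large aggregates, extra responsiveness adds almost no signal.

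I therefore expect the ratio at threshold ADP to track the real direction of change, probably lying above one through cold priming. Because the dose-response curve is steep there, I wouldn't read it as a literal fold change in sensitivity. At 10 µM it should sit near one, understating any enhancement. Both ratios describe what remains after 30 minutes of recovery.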